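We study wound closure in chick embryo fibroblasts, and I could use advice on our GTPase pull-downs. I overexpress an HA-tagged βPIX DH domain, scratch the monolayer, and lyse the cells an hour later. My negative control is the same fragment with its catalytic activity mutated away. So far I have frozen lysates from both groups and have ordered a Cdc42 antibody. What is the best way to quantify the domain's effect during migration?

Most people would normalize to the mutant, which assumes that losing catalysis makes it inactive in every respect. Yet DH domains also dock on non-muscle myosin II, an inhibitor of Dbl-family GEFs. Excess dead domain can push Cdc42-GTP upward, probably by taking the place of cellular GEFs on myosin.

Your priority is a fresh experiment with an HA-only group, keeping serum and time after scratching identical. Compute activation as (active/total in the sample) ÷ (active/total in HA-only cells). If equally expressed fragments exceed one by similar amounts, suspect a noncatalytic route. Order a Rac1 antibody too, because relieving myosin inhibition may activate Rac1 in fibroblasts.

Support for this mechanism is limited and uneven across labs, so establish whether it operates in chick cells. Isolate native βPIX with an antibody recognizing another part of the protein, and quantify associated myosin IIB relative to βPIX. Displacement should lower that ratio. Treat additional HA-only dishes with 50 µM blebbistatin for 30–60 minutes to release GEFs independently. If myosin carries little GEF to begin with, don't expect this effect.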